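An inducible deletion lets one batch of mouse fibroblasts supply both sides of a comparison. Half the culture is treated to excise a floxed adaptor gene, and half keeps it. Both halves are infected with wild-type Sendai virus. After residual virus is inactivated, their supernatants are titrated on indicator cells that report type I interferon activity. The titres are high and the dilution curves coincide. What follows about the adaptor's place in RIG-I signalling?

The inducing virus carries intact C and V interferon antagonists, so each titre reflects both host signalling and viral interference.

Write the titre as T(g, s), for genotype g and stimulus s. The experiment estimates R(s) = T(deleted, s) / T(intact, s). Dispensability predicts R near 1 across RIG-I stimuli, but a partial contributor can also give R near 1 with wild-type Sendai. One ratio therefore cannot separate these possibilities, however high the titres.

It follows that s must vary. Determine R for wild-type and established C- or V-deficient Sendai at matched dose and time, then for Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA.

A titre also merges interferon subtypes and can survive an NF-κB defect. Therefore measure IL-6 and IκBα transcripts for NF-κB, early non-α4 IFNα transcripts for IRF7, and IRF3 dimers.

Ratios below 1 with several stimuli, corrected by restoring the adaptor, support a contribution. Normal results throughout support dispensability in these cells. The masking is known from one adaptor, and antagonism is only its plausible cause, so let this comparison decide.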